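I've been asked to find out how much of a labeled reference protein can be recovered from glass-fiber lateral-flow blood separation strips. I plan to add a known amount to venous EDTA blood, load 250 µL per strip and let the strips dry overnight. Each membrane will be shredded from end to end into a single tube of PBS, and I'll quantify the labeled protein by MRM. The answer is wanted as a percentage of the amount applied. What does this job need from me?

My first thought is about position. When only a piece of such a strip is sampled, it matters where that piece comes from, because the 5 mm of plasma nearest the red cells gives close to twice the protein per area of the next 15 mm. If I were comparing cut pieces, I would take the stretch from 5 to 20 mm and scale the responses to total protein.

Here, though, the entire membrane goes into the tube. However the protein is spread along it, and for whatever reason, every part is in the extraction. Trimming off the rich band would throw away some of the very material I'm supposed to account for and make recovery look too low. Scaling to total protein wouldn't serve either, since the question concerns the actual amount that comes back.

So I'll shred each strip whole, elute in a fixed volume and multiply the measured concentration by that volume. I'll divide by the amount loaded, multiply by 100 and report that as the percentage recovered.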